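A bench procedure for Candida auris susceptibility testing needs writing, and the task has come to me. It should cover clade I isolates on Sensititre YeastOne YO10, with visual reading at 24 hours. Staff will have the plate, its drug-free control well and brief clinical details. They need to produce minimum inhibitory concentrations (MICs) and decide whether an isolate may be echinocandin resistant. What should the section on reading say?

The detail that matters is the pairing of clade I with a dye-based caspofungin reading. In this clade, about a third of FKS1 wild types stay pink at every caspofungin concentration despite low reference MICs, and some clonal groups do so more often. Mutants can look just as pink. Copying the standard color instructions would build false resistance into our reports, while ignoring those rows would hide real resistance.

I'll have staff begin by asking whether the caspofungin row contains any purple or blue. If it does, the first such well is the MIC, regardless of later pink wells. If it doesn't, they must compare growth with the control and select the lowest concentration showing roughly 50% inhibition. This rescues most misread wild types. The form needs a box for the endpoint, since this one is subjective and off-label.

Next comes a compulsory check on every plate, because either caspofungin endpoint can overlook resistance. Staff will read anidulafungin and micafungin by color and mark a possible mutant when either is above 0.25 mg/L. All-pink rows for these drugs and fluconazole keep their color reading, as judging growth there misses more resistance.

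For interpretation, a growth MIC up to 0.5 mg/L with no flag means likely artifact, and the growth value gets recorded. No loss of growth, together with high MICs for the other echinocandins, means the resistant reading stands. Staff should consider gradient strips or FKS1 sequencing for disagreement, a borderline anidulafungin or micafungin MIC of 0.5 mg/L, earlier echinocandin treatment or a patient who isn't improving.

Portability to other laboratories and clades remains an open question. Before sign-off, two blinded readers will score sequenced wild types and mutants, including all-pink ones of both kinds. I'll issue the procedure if each clears most all-pink wild types and flags all mutants. Failing that, I'll require confirmatory testing of all-pink isolates.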